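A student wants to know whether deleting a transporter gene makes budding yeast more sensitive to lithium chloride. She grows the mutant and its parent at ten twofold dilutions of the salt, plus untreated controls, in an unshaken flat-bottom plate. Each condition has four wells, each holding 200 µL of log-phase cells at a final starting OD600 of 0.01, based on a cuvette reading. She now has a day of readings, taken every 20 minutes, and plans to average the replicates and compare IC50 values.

Question 1: When does static growth make yeast OD readings unreliable?

Answer: Trouble arises when the inoculum is so thin that settled cells grow into isolated microcolonies. The beam covers only part of the floor, so the reading depends on where those colonies happen to sit. Starting densities of about 0.001 or below are suspect, even if every well receives nearly the same number of cells.

Question 2: Does that concern change her plan?

Answer: It does not. She started at 0.01 in 200 µL, which supplies enough cells to grow into a continuous lawn and enough liquid to limit mounding. The area under the beam therefore represents the well. She can look over the curves as usual and average them, with no reason to repeat the plate at another density.

Question 3: How should she finish the comparison?

Answer: She should take all blank-corrected ODs at the time the untreated parent leaves exponential growth and divide by each strain's own untreated value. She then fits y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)), where x is log10 concentration and H is the slope. A lower IC50 indicates greater sensitivity.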